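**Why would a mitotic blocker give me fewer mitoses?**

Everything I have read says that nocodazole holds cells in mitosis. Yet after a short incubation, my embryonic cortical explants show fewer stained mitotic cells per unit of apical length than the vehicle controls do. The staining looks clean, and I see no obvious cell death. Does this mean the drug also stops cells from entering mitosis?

**Best answer:** You may have just as many mitoses spread along more surface. Progenitors become shorter and wider without microtubules, so the wall thins and apical length can grow by 20–30%. That alone cuts density by roughly 20%. Reports disagree, so confirm it in your preparation. Photograph explants before and after incubation, following the apical curve between fixed landmarks. Divide the fold change with drug by the fold change with vehicle, and multiply your treated density by the result. Consider effects on mitosis only if this adjusted value still differs from control beyond measurement error.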